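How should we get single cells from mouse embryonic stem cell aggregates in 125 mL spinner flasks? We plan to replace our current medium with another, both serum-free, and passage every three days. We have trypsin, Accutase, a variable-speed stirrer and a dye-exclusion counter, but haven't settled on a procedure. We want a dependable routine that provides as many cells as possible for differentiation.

**Best answer:** People will warn you about serum inhibiting trypsin, but neither medium contains any.

I'd think more about the fact that you will see the product only after pulling it apart. Whenever a step eliminates the vulnerable members of a population, the rest can look fine while the total shrinks. Genome analysts get caught this way by dropping positions that weren't read in almost every individual. Those are disproportionately the variable ones, so a clean dataset conceals lost diversity.

Your filter would be dissociation, and your dropouts would be cells that disintegrate or stick in released DNA. Dye exclusion misses them, so you might select a wasteful method on its good viability.

Human pluripotent aggregates moved to a different medium can lose 30–70% of their cells when stirred in enzyme, yet read over 80% viable. Unstirred digestion of equal length does much better, which suggests shear. I can only suspect the same of mouse cells in spinners, so let recovery decide.

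Run a spare flask in each medium. With the aggregates fully suspended, remove 3 mL, pellet it and digest in 1 mL enzyme at 37°C, flicking every five minutes and triturating at the end. Stir the rest in the same enzyme for the same time. Compare cells obtained per millilitre of original culture. If the flask lags well behind, try lower speeds or harvesting into tubes, and confirm your choice over three passages.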